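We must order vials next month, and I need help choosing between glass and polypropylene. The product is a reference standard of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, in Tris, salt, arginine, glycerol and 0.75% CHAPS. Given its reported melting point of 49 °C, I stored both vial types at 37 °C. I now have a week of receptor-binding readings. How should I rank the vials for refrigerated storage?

The 0.75% CHAPS stands out. It appears to bring this trimer's melting midpoint down to around 37 °C, so your readings probably compare vials of half-unfolded protein. That ranking may not apply in a refrigerator.

Detergents help some proteins and harm others, so first confirm the shift with tryptophan fluorescence melts, with and without CHAPS. Repeat the storage below your formulation's unfolding onset, 10–12 °C under its midpoint, probably at 25 °C. Then rank the vials by binding retained against −70 °C stock, extending the hold if neither declines.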